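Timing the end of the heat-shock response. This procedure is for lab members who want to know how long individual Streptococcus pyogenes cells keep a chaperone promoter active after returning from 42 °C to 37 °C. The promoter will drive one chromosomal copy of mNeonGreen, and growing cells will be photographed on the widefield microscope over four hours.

1. End the native ssrA degradation tag in LDD. The customary ASV leaves single-copy mNeonGreen nearly invisible in at least one S. pyogenes strain, whereas LDD cells remain visible.
2. Include untagged and promoterless strains. LDD cannot be your stable control, since cultures lose about half their fluorescence within three hours of blocked translation.
3. Image induced, spectinomycin-sensitive cells before and three hours after adding 100 µg/mL spectinomycin, because single-cell fading needs confirming.
4. If LDD cells roughly halve, remain above background and untagged cells barely change, proceed to one trial temperature downshift.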